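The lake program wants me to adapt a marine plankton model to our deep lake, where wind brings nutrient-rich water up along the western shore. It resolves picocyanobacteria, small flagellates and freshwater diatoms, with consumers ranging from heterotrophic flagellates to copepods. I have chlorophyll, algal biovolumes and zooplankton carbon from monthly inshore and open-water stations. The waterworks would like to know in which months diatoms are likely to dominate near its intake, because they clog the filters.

Most people would first match chlorophyll, keep one low-food grazing refuge for all consumers, and trust the nutrient supply to deliver diatoms. I could get a convincing fit that way and still have picocyanobacteria leading at the intake, with diatoms last. A uniform refuge probably gives too much cover to small cells that already win on nutrient uptake. Sliding its value around or broadening the diets is unlikely to rescue the diatoms.

So my first decision is how the refuge depends on consumer size. I want flagellates to keep feeding at food levels where copepods have stopped.

1. For every consumer, I add up all its prey carbon, weighted by size preference, and call that F.
2. I assign T = a·V^0.27 mmol C/m³, using the consumer's volume V in µm³ and a = 0.012. That is about 0.04 for a 10² µm³ flagellate and about 3 for a 10⁹ µm³ copepod. This spread is the change that matters most.
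3. I take the available food as X = max(F − T, 0).
4. I set specific ingestion to gmax·X/(X + k)·(1 − exp(−ΛX)), with maximum rate gmax, half-saturation constant k and Λ = 1 m³/mmol C. Each prey supplies its share of F.
5. I repeat the run with a = 0.025, which favors larger plankton, and with one threshold for everyone, changing nothing else.
6. I choose among them using group carbon from shore to open water, the monthly succession and the lake's own zooplankton-to-phytoplankton carbon ratio. Other tuning comes afterward.

The relationship rests on one untuned marine model and sparse feeding data, so our station records must show whether it transfers to fresh water. I should also look for lost consumer classes and for failure of the biggest diatoms to persist. The waterworks would need to hear about the latter before relying on my calendar.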